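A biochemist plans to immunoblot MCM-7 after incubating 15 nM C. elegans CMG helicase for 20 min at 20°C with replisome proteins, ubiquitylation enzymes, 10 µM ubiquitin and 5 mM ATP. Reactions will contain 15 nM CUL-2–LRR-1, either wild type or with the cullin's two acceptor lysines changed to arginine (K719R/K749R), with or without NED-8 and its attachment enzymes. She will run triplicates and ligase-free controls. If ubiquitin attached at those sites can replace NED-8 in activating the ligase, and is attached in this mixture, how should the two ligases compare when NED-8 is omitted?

If this experiment misled you despite clean controls, the likeliest cause would be that the double mutant was weak for a reason unrelated to its missing modification. Ligase-free reactions cannot reveal that, and adding NED-8 cannot test it by rescue, because the same lysines accept NED-8. However, two lysine-to-arginine changes preserve charge at exposed modification sites and are unlikely to disrupt the complex substantially. Comparable subunit composition and RBX-1 content in the two preparations would make this a minor concern.

The other way to go wrong would be to miss a real difference because the reaction had finished. With ligase equimolar to CMG for 20 minutes, basal activity might modify much of the MCM-7 even without cullin activation. To erase the contrast, though, the unactivated ligase would have to match both the fraction modified and the chain lengths. Cullin activation usually accelerates transfer considerably, so some compression is more likely than complete masking. An earlier time point would resolve it if both lanes looked exhausted.

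Under your assumptions, the wild-type ligase should ubiquitylate MCM-7 more strongly than K719R/K749R when NED-8 is omitted. Expect more high-molecular-weight MCM-7 and less of the unmodified band with wild type, approaching its NED-8-containing reaction if ubiquitin substitutes efficiently. The mutant can accept neither modifier at those sites, so it should show only basal activity, with little change when NED-8 is added. If ubiquitin did not substitute, the two ligases should instead look similarly weak without NED-8.

I would also blot the same reactions for CUL-2. A ubiquitin-dependent shift in wild type without NED-8, lost or much reduced in the mutant, would connect the activity difference to modification of those lysines.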